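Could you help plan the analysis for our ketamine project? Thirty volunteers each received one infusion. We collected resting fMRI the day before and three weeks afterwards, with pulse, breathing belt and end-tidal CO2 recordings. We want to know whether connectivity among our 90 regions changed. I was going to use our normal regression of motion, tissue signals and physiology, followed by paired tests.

Your second scan comes three weeks after dosing, when ketamine and its acute effects on circulation, breathing and movement are long gone. Scanning during an infusion is different: the drug can add structured artefacts that survive regression, and apparent increases can become decreases after independent component denoising. That calls for comparing pipelines and running a phase-randomised regressor control. Both your sessions are drug-free, so your normal analysis is appropriate.

1. Apply your usual quality checks and motion exclusions equally to both visits, summarising movement and physiology for each.
2. Build one nuisance model per run, containing 24 motion terms, white matter and cerebrospinal fluid signals, cardiac and respiratory phases, heart rate, respiratory volume and end-tidal CO2.
3. Filter the images and regressors with the same 0.01 Hz high-pass, regress, and correlate the regional residuals.
4. Test atanh(r_after) − atanh(r_before) across volunteers, controlling the false discovery rate over connections.

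Report the outcome as BOLD connectivity change at three weeks. Without a placebo group, time and scanner familiarity remain possible explanations.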